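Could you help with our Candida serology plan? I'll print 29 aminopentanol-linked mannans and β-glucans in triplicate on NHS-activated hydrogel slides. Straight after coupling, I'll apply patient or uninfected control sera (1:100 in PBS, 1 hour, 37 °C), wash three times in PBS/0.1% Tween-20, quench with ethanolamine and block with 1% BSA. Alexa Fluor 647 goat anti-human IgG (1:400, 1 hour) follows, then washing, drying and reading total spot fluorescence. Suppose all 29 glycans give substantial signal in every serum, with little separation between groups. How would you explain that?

It would be tempting to conclude that everyone has anti-Candida antibodies, since colonisation is common and healthy people do carry anti-mannan and anti-β-glucan IgG. But those responses normally vary between structures and donors, so signal everywhere suggests something independent of the glycans.

Your order of steps supplies the cause. The serum goes on before the ethanolamine, while the slide can still carry reactive NHS esters. At 1:100, it contains roughly 0.1 mg/ml IgG, which can couple covalently through its lysines regardless of specificity. Tween won't remove it, and later quenching and blocking can't undo it. Your secondary then detects that IgG in patients and controls alike, and total spot fluorescence counts it as binding. Fluorescence between spots or on buffer-only spots would support this.

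The likeliest explanation is therefore chemical capture of IgG, which masks any real group difference. Use fresh slides, quench and block before adding serum, include linker-only spots and a secondary-only control, and subtract local background before comparing groups.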